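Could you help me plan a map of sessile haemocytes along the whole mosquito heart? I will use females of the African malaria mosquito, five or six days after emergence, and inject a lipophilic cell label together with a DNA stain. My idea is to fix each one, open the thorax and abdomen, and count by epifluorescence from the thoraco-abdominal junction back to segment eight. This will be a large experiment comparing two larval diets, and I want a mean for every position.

Take the junction and first-segment counts through the dorsal cuticle while each mosquito is still unopened. In Anopheles gambiae females labelled with CM-DiI, dissection can reduce the number of identifiable cells in segment one and make thoracic cells harder to see. Enough remain for the specimen to look convincing, so your map could understate the front of the heart without any warning.

1. Inject 0.15–0.20 µl of CM-DiI and 0.75 mM Hoechst 33342 in PBS through the thoracic anepisternal cleft. The CM-DiI concentration you want is most likely 75 µM, made from a stock of about 1 mM.

2. Keep the live mosquito at 27°C for 20 minutes.

3. Anaesthetise it on ice, inject 16% formaldehyde, and remove the head, legs and wings.

4. Place it dorsal side up and examine the junction and first segment at 200–400×. Accept only cells that are 9–18 µm across and show both labels. Record these numbers before going further.

5. Dissect, and count segments two to seven in the usual way. Segment eight has very few haemocytes and can be scored in either preparation, so choose one and keep to it.

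Because the experiment is large, check the middle segments before you begin. Count them in about 15 intact females, dissect those same animals, and count again, noting any newly stained muscle. Keep dissection for those segments if the counts hold.

Some cells may escape you even in an intact animal. If the diets could change pigmentation or autofluorescence, confirm that cells are similarly visible in both groups. At any given position, both groups must have the same preparation.

Build the front of your map from intact counts, and dissect each mosquito only once those are written down.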